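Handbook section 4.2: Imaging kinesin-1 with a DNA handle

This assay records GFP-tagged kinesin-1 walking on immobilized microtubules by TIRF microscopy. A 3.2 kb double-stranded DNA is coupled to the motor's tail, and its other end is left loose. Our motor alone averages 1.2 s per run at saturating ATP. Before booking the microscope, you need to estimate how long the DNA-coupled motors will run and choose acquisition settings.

1. Plan for about 1.8 s, or 1.5 times the bare value. Drag is far below a piconewton, but a drag calculation misses rebinding. The DNA slows diffusion roughly tenfold, so a detached motor probably often reattaches before the camera registers a gap.

2. Choose illumination, movie length and microtubule length to capture the tail of a distribution averaging 2.4 s. The factor rests on thin evidence, so allow for doubling.

3. Give the DNA a second color and score colocalized runs separately. Many motors may lack DNA, which dilutes a pooled result but supplies an internal control.

4. Fit both groups with one minimum duration and bootstrap the ratio of means. The implied probability that DNA converts an escape into hidden rebinding is p = 1 − τ_bare/τ_cargo, assuming brief gaps and unchanged intrinsic detachment.

5. Confirm equal velocities and no binding by DNA alone, to check for altered stepping or sticking.

6. Omit the factor for anchored DNA under tension, because recoil reveals detachments as backward slips.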